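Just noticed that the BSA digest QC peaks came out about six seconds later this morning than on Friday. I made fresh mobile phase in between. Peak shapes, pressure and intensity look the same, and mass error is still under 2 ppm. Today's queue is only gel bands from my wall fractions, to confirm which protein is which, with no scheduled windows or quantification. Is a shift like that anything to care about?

No, six seconds is normal after making fresh mobile phase. Tiny differences in acetonitrile or acid content will do that, and unchanged peak shape, pressure, intensity and mass accuracy say the system is fine. Your gel band identifications rest on precursor masses and fragment spectra, so the shift won't affect them.

Note the new solvent batch in the QC log and run the queue. I'd only look further if retention keeps moving in successive QCs on the same bottles, or if pressure or peak shape starts changing too.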